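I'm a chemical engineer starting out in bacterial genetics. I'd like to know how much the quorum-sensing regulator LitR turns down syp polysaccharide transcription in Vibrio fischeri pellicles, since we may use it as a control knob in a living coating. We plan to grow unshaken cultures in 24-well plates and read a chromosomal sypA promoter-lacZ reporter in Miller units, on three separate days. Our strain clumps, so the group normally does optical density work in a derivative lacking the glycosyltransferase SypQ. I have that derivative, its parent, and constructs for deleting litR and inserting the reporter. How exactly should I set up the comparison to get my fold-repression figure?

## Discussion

Fold repression is reporter activity without LitR divided by activity with it, so the main choice is the genetic background. A chromosomal reporter avoids plasmid copy variation, and three days provide reasonable replication. Clumping is a real problem because Miller units divide by optical density, which makes the sypQ derivative attractive.

However, deleting sypQ does more than make cultures easy to read. It disrupts production of the very polysaccharide that builds a cohesive pellicle. Cells in a pellicle experience different oxygen levels, crowding and autoinducer concentrations from dispersed cells, and LitR production depends on quorum signaling. Interrupting polysaccharide assembly could also disturb the envelope and feed back on syp regulation. These effects need not cancel in a ratio, because the litR deletion may itself change pellicle formation. The derivative could thus give a precise number that misrepresents the coating, although the size and direction of the error are uncertain.

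The parent preserves the relevant biology, and its optical density problem can be avoided by normalizing to protein. That makes it clearly the safer choice.

Build the comparison in the parent with SypQ intact, using litR-positive and litR-deleted strains carrying the reporter at the same site. Inoculate at equal density from dispersed precultures, with three unshaken wells per strain on each day, and keep medium, volume, temperature and harvest time identical. Once pellicles have formed, collect each entire well, homogenize and lyse thoroughly, and measure the ONPG hydrolysis rate and total protein in the same cleared lysate. Divide mutant by parent activity per milligram for each day, then report the geometric mean and spread of the three ratios as fold repression in pellicle-forming cultures.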